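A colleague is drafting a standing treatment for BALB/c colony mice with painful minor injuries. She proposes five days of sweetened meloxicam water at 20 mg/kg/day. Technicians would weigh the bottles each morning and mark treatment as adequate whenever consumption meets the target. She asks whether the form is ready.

Consumption alone cannot justify "adequate." In healthy C57BL/6J mice, this course leaves late-day plasma levels below the estimated therapeutic range, inflames the gut and seriously sickens some animals, predominantly females. BALB/c mice may respond differently, but their safety cannot be presumed. Repeated meloxicam injections can also cause harm.

Trial carprofen for its steadier exposure, without assuming superior relief. Check weight daily, compare plasma at lights-on and lights-off after the first day, and assess pain and gut injury. Hold the form until that regimen passes.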